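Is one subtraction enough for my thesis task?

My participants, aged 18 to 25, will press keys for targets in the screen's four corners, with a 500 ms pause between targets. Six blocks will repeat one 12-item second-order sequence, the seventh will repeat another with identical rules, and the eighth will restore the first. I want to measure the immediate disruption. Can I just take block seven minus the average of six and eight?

Best answer: Keep that subtraction, but it may understate what you're after, by an unknown amount. People's anticipatory gaze can begin adjusting within about two or three repetitions of either switch. Any speeding within block seven lowers its average, while lingering slowness in eight raises your baseline.

Graph median correct reaction time for each repetition. If seven starts meaningfully slower, try its first two repetitions minus six's first two, an unvalidated score whose split-half reliability needs checking. If eight starts slowly, leave it out of the baseline until it levels off. Where early slowing is clear, give both scores.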